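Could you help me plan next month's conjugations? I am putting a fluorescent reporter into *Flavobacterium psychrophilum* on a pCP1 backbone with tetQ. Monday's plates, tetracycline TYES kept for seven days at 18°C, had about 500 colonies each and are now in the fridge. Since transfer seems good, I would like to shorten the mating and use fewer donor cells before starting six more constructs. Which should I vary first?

Test your selection before varying either. Recipients lacking the plasmid can reach hundreds of colonies on that agar within a week, so your count shows neither success nor failure.

1. Convert one construct to gentamicin resistance by exchanging only the tetQ coding sequence for aac(6′)-aph(2″). Select on TYES containing 10 µg/mL gentamicin.
2. Mate both versions, and include a plasmid-free donor on each antibiotic, with equal cell numbers, plate batches and incubation times. Gentamicin's advantage is not established for every strain, and this checks yours.
3. Inspect daily. Expect gentamicin colonies around days 3–4, and collect them while the corresponding control has none.
4. Purify candidates beside the parent and recover the plasmid by extraction. Direct colony PCR could pick up residual donor DNA.
5. Screen the refrigerated plates if you wish, but they may hold no positives. Finding none among 30 random colonies would only put the true fraction below about 10%, with 95% confidence.
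6. Once selection is clean, compare mating conditions using confirmed transconjugants per viable recipient plated.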